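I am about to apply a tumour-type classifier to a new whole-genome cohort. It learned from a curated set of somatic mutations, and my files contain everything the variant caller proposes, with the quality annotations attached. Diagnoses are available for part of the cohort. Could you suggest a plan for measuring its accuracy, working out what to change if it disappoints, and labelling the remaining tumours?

Use fully filtered calls for the labels. Your files as they stand can cost substantial accuracy, and changing the model is no dependable escape, because attention networks, count-based networks and random forests all degrade on unfiltered input.

If you see a collapse, the most useful question is whether one artefact causes most of it. Assuming that errors are spread everywhere would make a very effective single removal seem pointless. For one attention network on one whole-genome pipeline, removing false thymine-to-guanine substitutions within guanine repeats closes about four-fifths of the gap, with all the other failed calls left in. You may have a different culprit or none, so proceed as follows.

1. Fix the model and the set of diagnosed tumours for every comparison.
2. Measure accuracy on unfiltered calls, U, and on fully filtered calls, F.
3. Tabulate substitutions by their surrounding context, and find the class most inflated relative to the training data.
4. Return to the unfiltered files and delete only the calls in that class that failed quality filters. Keep its passing calls and all other failed calls. Measure accuracy again to get S.
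5. Provided F is clearly above U, calculate (S − U) / (F − U), the share of the gap closed.
6. If that is most of the gap, make sure your pipeline always excludes those calls. You have shown that the class dominates, though not why it does.
7. If it is not, repeat with other classes. When the failed calls span many classes and no single removal helps, rely on broad filtering. Do not assume that scattered errors are mild.
8. If F is poor too, examine artefacts that survive the filters, mutation burden and differences between the cohorts.

Even when one class dominates, full filtering can beat its removal alone by about five percentage points. Once F is satisfactory, label the remaining tumours with every filter applied.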